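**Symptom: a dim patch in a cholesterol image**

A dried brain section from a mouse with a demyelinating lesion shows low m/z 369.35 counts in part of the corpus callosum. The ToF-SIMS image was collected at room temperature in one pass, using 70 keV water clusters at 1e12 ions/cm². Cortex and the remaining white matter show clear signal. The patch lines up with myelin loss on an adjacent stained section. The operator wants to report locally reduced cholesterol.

Most people would first outline the patch and compare it with intact white matter, and that is the right move here.

A dark region calls for a different beam when the beam may be failing to reveal cholesterol that is present. This happens with Ar/CO2, which can leave grey matter nearly blank despite its gentle desorption, and on some setups with C60. The remedy is to recheck with water clusters. This image was already made with water, and its cortex is plainly visible, so there is no reason to repeat it with another source.

Proceed with the normal analysis. Check the optical image for tears or folds, then place about five areas inside the lesion and five in unaffected corpus callosum. Divide the counts in each by dose times area, and compare the two averages. Repeat across animals before generalising. Report a lower relative cholesterol signal that coincides with myelin loss. As with any ion image, stating an absolute concentration would require an independent measurement.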